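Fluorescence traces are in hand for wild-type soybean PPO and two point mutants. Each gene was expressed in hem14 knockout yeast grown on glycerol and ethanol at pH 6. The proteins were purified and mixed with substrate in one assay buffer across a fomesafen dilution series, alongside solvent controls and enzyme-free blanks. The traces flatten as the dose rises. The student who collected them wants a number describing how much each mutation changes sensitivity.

Fluorescence rises as PPO makes its product, so the initial slope, minus the blank's slope, gives the rate v. For simple reversible inhibition at fixed substrate, with inhibitor in excess over enzyme, the ratio of lost to remaining activity is proportional to the inhibitor concentration I. Thus (v0 − v)/v = I/IC50, where v0 is the solvent-only rate. Rearranging gives v/v0 = 1/(1 + I/IC50).

This derivation assumes that the enzyme meets the concentration added. That assumption can fail when the readout is growth of intact yeast. Effective doses there can be hundreds of times higher, the best pH differs between herbicides, and fomesafen may not inhibit growth at all. Here the proteins were purified before dosing. No cell separates inhibitor from target, and the culture's pH has no bearing on exposure.

The ordinary fit therefore applies. Divide each corrected rate by that protein's v0, fit the equation, and check that the doses bracket the midpoint. Report mutant IC50 divided by wild-type IC50, with its uncertainty and the substrate concentration.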